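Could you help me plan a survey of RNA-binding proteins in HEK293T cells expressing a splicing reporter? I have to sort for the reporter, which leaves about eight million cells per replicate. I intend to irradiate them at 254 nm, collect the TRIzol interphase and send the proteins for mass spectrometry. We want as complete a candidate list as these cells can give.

Switch to formaldehyde. UV probably links only a small fraction of bound protein, and mild fixation recovers much more from scarce cells. Use 0.1% in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. Isolate the interphase three times, digest with RNase, separate again and collect the organic phase. Purity evidence rests on few markers, so confirm that hnRNP C recovery requires RNase and that actin and histone H3 stay out. Fixation can capture indirect partners, so save UV for testing your best candidates.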